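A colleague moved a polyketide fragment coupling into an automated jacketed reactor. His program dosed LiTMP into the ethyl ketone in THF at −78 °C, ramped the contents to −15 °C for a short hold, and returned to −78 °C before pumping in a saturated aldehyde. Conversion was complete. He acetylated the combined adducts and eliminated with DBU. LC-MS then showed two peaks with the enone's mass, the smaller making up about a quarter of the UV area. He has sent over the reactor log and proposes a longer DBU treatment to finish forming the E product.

The hold at −15 °C is the important line in the log. In a reactor as in a flask, letting the LiTMP enolate of a complex ethyl ketone exceed −30 °C can result in about 3:1 E/Z after elimination. The smaller peak is therefore probably Z. Warming may change enolate geometry or aggregation, producing adducts that eliminate with different selectivities. Neither the return to −78 °C nor further DBU treatment can be relied on to undo this.

First establish the ratio by NMR, since the isomers may differ in UV response. Integrate the crude β-vinyl protons, looking for E near δ 6.6 and Z normally upfield. Confirm E through an NOE between the α-methyl and γ-protons. Recover E from this batch by separation, and rewrite the program as follows.

1. Dose LiTMP (2 equivalents) slowly into the ketone in THF (about 0.05 M) at −78 °C, and hold for 30 minutes.
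2. Ramp to −50 °C and hold for 20 minutes. Control from the immersed probe, and limit the jacket temperature so that the contents cannot overshoot. This mild warming should be enough for full conversion.
3. Cool to −78 °C, dose the aldehyde (1.5 equivalents) and stir for 2 hours. Quench with aqueous bicarbonate, chromatograph and combine the adducts.
4. Treat them with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF for 30 minutes at 0 °C. Add pH 7 buffer and purify.
5. Eliminate overnight at room temperature with DBU (35 equivalents) in THF. Add pH 7 buffer, measure the crude ratio and purify.

Expect predominantly E enone in roughly 60–65% overall yield. The explanation is unproven and the known scope is narrow, so test the revised program on a small charge, through to the enone, before committing the remaining ketone.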